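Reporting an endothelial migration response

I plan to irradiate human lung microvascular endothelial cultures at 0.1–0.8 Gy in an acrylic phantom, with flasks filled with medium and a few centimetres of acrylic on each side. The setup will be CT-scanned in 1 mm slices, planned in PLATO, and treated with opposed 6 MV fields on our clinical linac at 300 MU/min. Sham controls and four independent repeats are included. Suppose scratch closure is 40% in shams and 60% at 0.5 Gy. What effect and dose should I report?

If I imagine this report turning out wrong despite well-behaved shams, I first suspect the delivered dose, because no sham can reveal a planning error. That would need the cells to sit somewhere the calculation handles badly, such as a build-up region or an air interface. Here the flasks are filled, a few centimetres of acrylic exceed the roughly 1.5 cm build-up depth at 6 MV, and opposed fields flatten the gradient. Acrylic is denser than water, but the CT plan largely accounts for that. I'd expect an error of a few percent, whereas confusing 0.5 Gy with a neighbouring dose would take something like 20% or more.

Next I wonder about the short exposures. A dose of 0.5 Gy needs roughly 25 MU per field, or five seconds of beam each. Even a start-up error of half a monitor unit would be only about 2%. It could matter more at 0.1 Gy, with roughly 5 MU per field, but it doesn't threaten this point.

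Finally, I ask whether extra cell division could pass for migration. It would have to supply half as much closure again as the shams achieve. Over a typical assay of a day or less, primary endothelial cells divide only modestly, and 0.5 Gy is unlikely to accelerate them that much. Movement is the likelier contributor, although closure is what I have measured.

I would report that 0.5 Gy increased scratch closure from 40% to 60%, a rise of 20 percentage points or 1.5-fold relative to sham, consistent with enhanced migration. I'd give the assay time and the confidence interval from the four repeats, and state the dose as 0.5 Gy planned to the cell layer in PLATO, delivered with opposed 6 MV fields at 300 MU/min. I see no reason to apply a dose correction.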